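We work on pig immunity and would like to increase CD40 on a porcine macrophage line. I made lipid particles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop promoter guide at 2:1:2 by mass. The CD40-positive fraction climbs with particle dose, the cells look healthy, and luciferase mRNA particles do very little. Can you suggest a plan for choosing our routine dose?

Settle the MPH share before the total dose. Too much MPH can switch on a promoter with no targeting guide, and that background could also climb with dose. Your luciferase control would miss it, so you don't yet know whether the guide works.

1. Make separate particles for each RNA. Centre the experiment on 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per 100,000 cells, approximately 0.8 : 0.00625 : 1. Relative to guide, you now use 80 times that much MPH.
2. Leave the other two fixed while stepping MPH from 100 ng down to 0.1 ng, and include wells without it.
3. Duplicate the entire series with a scrambled MS2-loop guide. This is the essential comparison.
4. Subtract scrambled from targeting percentages. Pick the smallest MPH amount that gives almost the widest gap and leaves scrambled wells close to untreated cells.
5. Co-encapsulate at that ratio and redo your dose curve with both guides.

I can't promise the starting ratio suits pig macrophages, since it comes from a human reporter system. Let your own series decide.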